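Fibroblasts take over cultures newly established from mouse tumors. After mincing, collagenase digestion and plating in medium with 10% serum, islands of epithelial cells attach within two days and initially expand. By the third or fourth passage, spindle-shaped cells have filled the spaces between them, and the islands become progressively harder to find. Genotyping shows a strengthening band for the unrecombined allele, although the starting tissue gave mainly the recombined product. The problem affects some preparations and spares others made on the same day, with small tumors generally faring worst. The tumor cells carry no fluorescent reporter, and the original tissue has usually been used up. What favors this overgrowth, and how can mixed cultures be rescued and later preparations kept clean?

The likeliest cause is that serum and plastic favor the host fibroblasts, which attach and divide readily while epithelial cells recover poorly from dissociation. The strengthening unrecombined band fits this. Small tumors probably fare worst because they bring proportionally more surrounding tissue and leave the tumor cells too sparse. Uneven trimming and digestion would explain differences within a day.

Freeze some of each mixed culture first, then attempt rescue at the earliest passage available.

1. Use differential trypsinization. Apply 0.05% trypsin for one to three minutes under the microscope, rinse away the fibroblasts as they lift, and refeed the islands. Repeat every few days, keeping the rinses until you have genotyped them.
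2. At each split, preplate for 20 to 30 minutes and transfer the unattached cells to a collagen-coated dish.
3. If islands are scarce, pick them with cloning rings and pool several, or enrich with anti-mouse EpCAM magnetic beads. Neither needs a reporter, although both miss tumor cells that have become mesenchymal.
4. If the tumors are p53-null and the stroma retains p53, apply 5 to 10 µM nutlin-3 for one to two weeks. This is often the easiest route, but is unsuitable for tumors with functional p53.

For new preparations, trim closely and stop digestion while epithelial clumps remain. Collect these with several brief spins at about 80 g, or on a 40 µm strainer, leaving single stromal cells behind. Plate densely, using a 24-well plate for small tumors, in medium with 2% serum or less, EGF and insulin. Adding 10 µM Y-27632 helps epithelial cells survive the first days. If a tumor type still struggles, start it as organoids in basement membrane matrix.

Confirm success by genotyping after three further passages without selection. Genotype spindle cells before discarding them, since any carrying only the recombined allele are probably tumor. In future, cryopreserve a few minced fragments in serum with 10% DMSO so that you can start again.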